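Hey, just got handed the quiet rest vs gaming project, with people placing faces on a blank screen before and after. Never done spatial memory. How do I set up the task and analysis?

Have people learn each face's location, test them, give them 10 to 15 minutes of rest or gaming, and test again. Your basic measure is error, the distance between the placed and true locations. Ask for any existing code and ethics protocol first, then start with these settings:

- Run both conditions within participants, counterbalancing order and two face sets. Separate groups avoid carryover and allow a surprise final test, but need many more people.
- Use about 20 distinctive faces per set, scattered away from the edges and center. Keep the display size fixed.
- Show each face in place for 3 to 4 seconds, then give two or three rounds of placement with feedback.
- At both tests, present faces singly at the center in random order, without feedback.
- Have people rest with eyes closed in a dim room, without phones. Choose a game without faces, and ask about rehearsal and dozing at the end.

Pilot with six to eight people. You want errors well below chance, which you can estimate by shuffling targets among faces, but with some forgetting. If people are guessing, use fewer faces or more training. If nobody forgets, train less or add a next-day test.

For the analysis, average each person's error at each test, subtract before from after, and compare conditions with a paired t test. A mixed model is usually more sensitive: predict each item's later error from condition, initial error and order, with random intercepts for participant and face and a condition slope by participant. Errors are skewed because people sometimes swap faces, so decide beforehand whether to use logs or medians. About 52 people gives 80% power for a paired effect of d = 0.4.

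Also compare conditions on drift, the distance between each face's before and after placements, excluding likely initial guesses (errors over two SDs above that person's mean). After brief training, people retain their own slightly wrong locations, and error may miss rest stabilizing them. With conditions pooled, check that drift is smaller than later error for most people, and otherwise rely on error. Choose your primary score beforehand (drift for stability, error for accuracy) and report both.

Save raw target and response coordinates on every trial. Before recruiting, place a few faces perfectly yourself and check that the exported errors are near zero.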